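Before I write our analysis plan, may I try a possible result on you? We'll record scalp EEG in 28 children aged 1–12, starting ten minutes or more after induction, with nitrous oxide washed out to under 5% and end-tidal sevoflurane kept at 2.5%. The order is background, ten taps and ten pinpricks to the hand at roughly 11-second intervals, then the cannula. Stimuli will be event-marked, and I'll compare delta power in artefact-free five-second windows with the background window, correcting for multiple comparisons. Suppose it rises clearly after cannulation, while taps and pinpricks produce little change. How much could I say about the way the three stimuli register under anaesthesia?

Since the cannula always comes last, the first thing to consider is whether the background could have changed by then. Sevoflurane alters delta power, and brain concentration lags the end-tidal value. That lag is only a few minutes, however, so ten minutes or more after induction, with the concentration held and nitrous oxide washed out, little settling should remain. Your twenty stimuli take about four minutes and also track the baseline. To mimic your result, drift would have to stay flat through them and then jump at cannulation. That is unlikely, and the five seconds just before the needle will let you check.

Between scalp and recording, handling the child could add slow movement or lead artefact. It would have to escape rejection consistently across children, which is improbable with a still, anaesthetised child and a procedure at the hand.

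The larger loss comes when the recording is reduced to five seconds of delta power. A brief evoked potential would be diluted by the large ongoing slow waves, while activity at other frequencies, or confined to the spinal cord and deeper structures, would be left out. A weak response to a tap or pinprick could easily go unseen.

You could reasonably say that cannulation evokes a cortical delta response at 2.5% sevoflurane, so this input still reaches the brain, while taps and pinpricks produce little change on the same measure. Plan a direct within-child comparison of the three responses, with confidence intervals, to support calling the cannula response larger. You couldn't say that the milder stimuli fail to register, or that the children feel pain. Nor could you attribute the difference specifically to tissue damage, because cannulation is also longer and more intense, and involves more handling.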